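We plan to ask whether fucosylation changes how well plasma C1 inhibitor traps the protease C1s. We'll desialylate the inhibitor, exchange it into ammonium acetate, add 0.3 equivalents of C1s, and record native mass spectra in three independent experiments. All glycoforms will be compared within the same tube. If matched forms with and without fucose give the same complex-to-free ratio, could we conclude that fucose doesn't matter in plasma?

Most people would first ask about unequal protease doses, but your glycoforms share a tube and so meet the same dose.

My concern is that a piece of the molecule comes off for convenience before its function is measured. Such pieces can provide contacts or keep other parts properly placed, and without them a real effect may go undetected. Bcl-xL, for example, remains folded without its membrane anchor but can lose its ability to inhibit a calcium channel, possibly because the anchor positions it.

Your sialic acids could be that anchor, with the retained fucose offering the same false reassurance as the retained fold. In M1V alpha-1-antitrypsin, fucose favours elastase complexes, probably through the sialylated tips, and desialylation removes the whole advantage. You might therefore dismiss a sugar that matters. I can't say that C1 inhibitor behaves this way, since desialylated antichymotrypsin still shows glycan effects.

You could conclude only that no effect was detected after desialylation. A sugar can outlast a digestion that destroys its influence, so each protein needs its own check. Run untreated inhibitor beside the digested aliquot at the same C1s dose, and compare resolved pairs 146 Da apart. A fucose effect in the untreated aliquot alone would implicate the digestion. If those spectra won't resolve, report the plasma question as open.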